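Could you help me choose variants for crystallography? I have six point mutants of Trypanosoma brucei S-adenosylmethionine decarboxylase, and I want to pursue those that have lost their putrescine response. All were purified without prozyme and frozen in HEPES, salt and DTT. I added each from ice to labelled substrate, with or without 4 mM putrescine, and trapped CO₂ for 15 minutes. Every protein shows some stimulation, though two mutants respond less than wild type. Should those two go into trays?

Remeasure before choosing. Putrescine appears to activate this enzyme slowly, even at millimolar levels, and your proteins first met it when the assay began. All your ratios may be low, and a mutant that responds slowly could pass for one that barely responds.

1. Prepare each protein, including wild type, at 20–40 µM in assay buffer without substrate.
2. Split it, adding 4 mM putrescine to one half and buffer to the other.
3. Cap both halves and hold them at 37°C for two hours. This is the change that matters most.
4. Start with a little prewarmed labelled substrate, keeping the putrescine concentration constant. Seal with the trap and quench with acid within the linear range.
5. Subtract blanks and rank by stimulated rate divided by basal rate.

Two hours reportedly gives full stimulation without altering basal activity, but the evidence is limited and mutants may differ. Check wild type and your candidates after 0, 30, 60, 120 and 180 minutes of preincubation. Crystallize those whose stimulation levels off low while their basal rate holds steady.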